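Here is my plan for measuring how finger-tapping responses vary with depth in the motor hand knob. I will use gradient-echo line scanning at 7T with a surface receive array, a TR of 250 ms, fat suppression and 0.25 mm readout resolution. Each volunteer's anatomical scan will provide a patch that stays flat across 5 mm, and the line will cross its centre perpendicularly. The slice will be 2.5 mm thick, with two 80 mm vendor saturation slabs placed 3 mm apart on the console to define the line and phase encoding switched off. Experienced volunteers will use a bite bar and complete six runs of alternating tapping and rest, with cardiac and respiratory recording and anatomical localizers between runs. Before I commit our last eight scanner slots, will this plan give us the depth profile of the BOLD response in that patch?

Your geometry and motion control cover the usual ways of blurring a depth profile. A patch that is flat across 5 mm accommodates a 2.5 by 3 mm line, and crossing it perpendicularly keeps depths from mixing. The bite bar and repeated localizers should keep movement small and detectable. Draining veins will weight the response toward the surface, but that is part of the gradient-echo BOLD profile you are asking for.

With phase encoding off, though, each readout point sums everything at that position across the slice. Only the saturation slabs make it a line, so what do they actually leave between them? A slab's edge is gradual, and for a given pulse shape its width grows with slab thickness. If the transition were a tenth of your 80 mm, each edge would span 8 mm and reach about 4 mm past its nominal boundary. Both would cross your entire 3 mm gap. The pulses meant to isolate the patch would then saturate it too, with little recovery in 250 ms.

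Meanwhile, suppression outside is never complete. For illustration, 5% remaining across 100 mm of tissue contributes as much as 5 mm of unsuppressed tissue, already more than an intact line. The surface array discounts distant tissue, but it sees the neighbouring folds well, including sensory cortex that tapping also activates. Their responses would land at positions unrelated to their own cortical depth. You could get a smooth, repeatable, task-locked profile that largely belongs to other tissue, and neither six runs nor anatomical localizers would expose it.

I cannot tell how severe this is without the pulse profile, but I doubt ordinary vendor slabs are sharp enough. Hold the eight slots and first image a phantom with tissue-like T1, using the same slabs and TR with phase encoding on. Measure the surviving line's width and its share of the summed signal. Commit the slots once that signal comes predominantly from within your 5 mm patch width, which will probably take sharper saturation pulses.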